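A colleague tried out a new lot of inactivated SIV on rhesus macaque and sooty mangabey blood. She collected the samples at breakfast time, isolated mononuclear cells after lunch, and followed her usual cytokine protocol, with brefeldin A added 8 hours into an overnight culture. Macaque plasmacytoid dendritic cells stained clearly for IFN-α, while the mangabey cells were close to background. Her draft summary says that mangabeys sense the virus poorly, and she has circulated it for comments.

Most people would first try more virus or a longer incubation, but neither recovers interferon that has already left the cells. Induction is vigorous within 2 hours in both species. Macaques sustain it while mangabeys taper off, so her 8-hour addition favors macaques. Leaving the blood until afternoon may have lowered the mangabey signal further.

She should repeat the experiment with blood processed at once. After 30 minutes in 1 ng/mL IL-3, cells at 4 million/mL should receive 3 µg/mL virus, alongside unstimulated, microvesicle and 10 µM CL097 controls. The essential change is to add 10 µg/mL brefeldin A at 2 hours, with harvest at 18 hours.

Neither the effect of block timing nor that of delayed processing is well quantified, so timing may not explain everything. Parallel wells blocked at 4 and 8 hours would test it, together with mRNA from unblocked cells at 2, 4, 8 and 18 hours. Abundant early transcript would argue against poor sensing. Until she has checked, that conclusion should come out of the summary.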